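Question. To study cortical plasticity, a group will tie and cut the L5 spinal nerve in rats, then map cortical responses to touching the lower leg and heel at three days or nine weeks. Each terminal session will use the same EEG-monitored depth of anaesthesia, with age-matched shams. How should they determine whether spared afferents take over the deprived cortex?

Model answer. Anaesthesia can change map size, but its depth is matched here. The weaker point is that recovery will be read as substitution, although the original pathway has had nine weeks to mend. Where repair is possible, returning function may simply mean that the old supply is back.

Rat L5 axons can grow around the ligature into the sciatic nerve, and respond to touch on the lower leg and heel by four weeks. Cortex reactivated through them would be mistaken for territory captured by spared afferents, exaggerating the takeover. The three-day maps should escape this.

At nine weeks, the group should map once, then expose the ligature and examine its ventral surface microscopically for new nerve, whether translucent or white. They should transect the stump and all regrowth at the first injury and map again. Lost responses need cautious interpretation, since the cut may also alter central excitability by removing spontaneous L5 firing. Finally, they should confirm that sciatic stimulation evokes nothing in filaments sampled across the L5 dorsal root, and count only the responses that persisted as evidence of takeover.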